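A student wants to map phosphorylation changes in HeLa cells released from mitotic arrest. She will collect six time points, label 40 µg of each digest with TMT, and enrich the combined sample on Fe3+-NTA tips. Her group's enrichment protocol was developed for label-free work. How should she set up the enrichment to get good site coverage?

**Which detail matters most?** Labeling precedes enrichment. TMT phosphopeptides can pass through Fe3+-NTA, so label-free recovery is an unreliable guide.

**Would a pure eluate and sensible ratios exclude loss?** No. Purity describes only what eluted, and pooled channels disappear together.

**What should she do?** She should measure recovery in a pilot, comparing labeled standards added before and after enrichment. If they escape, she should first try loading in 0.5% acetic acid on tips equilibrated with it at pH 3.0, switching if it beats her usual buffer side by side with acceptable specificity.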